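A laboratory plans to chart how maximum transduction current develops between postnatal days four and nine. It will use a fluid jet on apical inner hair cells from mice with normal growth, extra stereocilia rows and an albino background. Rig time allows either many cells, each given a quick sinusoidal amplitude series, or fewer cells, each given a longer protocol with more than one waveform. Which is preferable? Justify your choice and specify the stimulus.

The quick design relies on amplitude alone to find the limit of an abnormally built, breakable structure. If loading is uneven, failure can come before full activation. The resulting shortfall is systematic, so a larger sample only estimates the wrong value more precisely.

In these mice, the jet probably leaves some rows insufficiently deflected. Because bundles change shape as they mature, the missing fraction might also vary with age, distorting the developmental curve as well as lowering it.

The longer protocol is preferable. Strengthening a sinusoid can split an extra-row bundle before every channel is recruited, but adding an excitatory offset at a safe amplitude can reveal more current. Each sweep should contain a burst, a step toward the tallest row and an identical burst. Provisional settings are five cycles at 50 Hz and a 100 ms step, raised cautiously from a quarter of peak drive. At each age, the laboratory should calculate the ratio of the second response to the first, reading values above one as a sign of incomplete recruitment by the sinusoid, and plot the largest reproducible currents from intact bundles.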